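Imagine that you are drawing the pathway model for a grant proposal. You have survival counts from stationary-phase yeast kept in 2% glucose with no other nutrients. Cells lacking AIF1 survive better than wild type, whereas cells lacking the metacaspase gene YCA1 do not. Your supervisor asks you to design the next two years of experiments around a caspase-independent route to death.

All of those experiments would rest on one negative result, so look at how it was obtained. Two percent is 110 millimolar, roughly ten times what full killing requires. Near 10 millimolar, losing YCA1 can raise survival by close to three orders of magnitude, and at 110 that benefit can vanish. Losing AIF1 can protect at either dose, so its success gives you no warning. Perhaps excess sugar bypasses individual pathways, but that is unproven, and we know little about other strain backgrounds.

Before you draw any arrows, expose your own wild type to a glucose series from zero to 110 millimolar, changing nothing else. Find the first dose where survival bottoms out while still measurable. Repeat both mutants there, with 110 alongside, and verify that the sugar has not run out. At each dose, divide the mutant's surviving fraction by the wild type's and take the base-ten logarithm. Compare those values directly, with confidence intervals. If deleting YCA1 protects only in low glucose, your model needs a dose-dependent role for it, and your proposal needs different aims.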